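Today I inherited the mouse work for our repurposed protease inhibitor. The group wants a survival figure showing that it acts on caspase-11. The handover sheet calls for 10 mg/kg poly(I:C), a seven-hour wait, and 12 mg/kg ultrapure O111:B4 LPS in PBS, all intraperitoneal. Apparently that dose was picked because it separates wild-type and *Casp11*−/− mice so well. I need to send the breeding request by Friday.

That separation tells me death needs caspase-11. Could it need TLR4 as well? Priming bypasses TLR4 for inducing the enzyme, but not necessarily for killing the mouse. If our drug merely blocked TLR4, I might get the same figure.

So I need *Tlr4*−/− mice on the request. I'll titrate our LPS around 25 mg/kg in all three primed genotypes, since that number is only loosely established. I want the lowest dose where *Tlr4*−/− animals consistently reach humane endpoints and *Casp11*−/− animals still have an edge. If there isn't one, I'll drop survival as evidence of mechanism. Checks must run past 48 hours, with temperatures, or slow deaths will look like rescues.

I should warn everyone that perhaps three quarters of the *Casp11*−/− mice will succumb too, and that easing the dose would bring the ambiguity back. A simple survival comparison could take 25–30 per arm, so I'll size a log-rank test from the pilot.

Then I'll test drug against vehicle in wild-type and *Tlr4*−/− mice. Even rescue in both leaves gasdermin D open, so I also want enzyme data.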